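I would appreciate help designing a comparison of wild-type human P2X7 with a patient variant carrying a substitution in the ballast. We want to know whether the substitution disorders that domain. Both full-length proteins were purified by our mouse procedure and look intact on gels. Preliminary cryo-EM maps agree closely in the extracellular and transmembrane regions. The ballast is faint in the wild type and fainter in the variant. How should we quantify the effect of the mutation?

You first need a wild-type sample that shows the ballast reliably. Mouse procedures typically supply 8 mM cholesteryl hemisuccinate (CHS), and the human receptor needs about twice as much. Too little weakens cytoplasmic density while sparing the rest of the map, so your present difference could reflect the preparations.

Extract both proteins again, side by side, in 40 mM dodecyl maltoside with 17 mM CHS. For two 50 mL extractions, sonicate 2.04 g detergent and 1.03 g CHS Tris salt into one stock and divide it equally. Leave your downstream buffers as they are.

Next, process both datasets with the same 3D classification settings. For each, divide the number of particles in complete classes by the number in all well-resolved receptor classes. If the wild type becomes largely complete while the variant stays incomplete across independent preparations, you have grounds to suspect the substitution. If both remain poor, revisit CHS before interpreting the disorder, because 17 mM is supported only qualitatively and may not be optimal.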